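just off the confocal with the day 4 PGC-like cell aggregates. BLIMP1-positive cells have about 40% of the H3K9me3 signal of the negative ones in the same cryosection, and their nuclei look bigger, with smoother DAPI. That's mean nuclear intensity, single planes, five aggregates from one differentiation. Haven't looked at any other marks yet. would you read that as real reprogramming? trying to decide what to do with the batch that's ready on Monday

Not yet. Bigger nuclei with smoother DAPI fit reprogramming, but they also lower mean intensity by dilution. A nucleus just 1.35 times wider has about 2.5 times the volume, enough to explain your entire drop. Routine fixation can also exaggerate H3K9me3 loss in E11.5 germ cells while neighbours stain normally, though aggregates may differ. The better established changes are H3K9me2 loss and H3K27me3 gain, with pericentric H3K9me3 largely retained.

Before Monday, take z-stacks of your existing slides and compare integrated H3K9me3 per whole nucleus, normalised to integrated DAPI.

I'd then split the new batch. Section half and stain for H3K9me3, H3K9me2, H3K27me3 and total H3, comparing untreated slides, citrate retrieval and post-fixation (4% PFA, 30 minutes at 37°C) to preserve the signal. Dissociate the rest for nuclear spreads, cytospins or flow with BLIMP1. A drop that survives normalisation, both slide treatments and dissociation is believable, and worth confirming in a third differentiation.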